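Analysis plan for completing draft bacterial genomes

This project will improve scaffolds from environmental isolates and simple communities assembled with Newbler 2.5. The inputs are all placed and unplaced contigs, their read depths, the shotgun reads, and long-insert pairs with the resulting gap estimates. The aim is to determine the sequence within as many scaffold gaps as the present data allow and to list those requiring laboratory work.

A quick closure would contain duplicated bases wherever overlapping contigs were joined end to end, and misplaced bases wherever a repeat was merged untrimmed. A collapsed repeat draws on several loci but can terminate in the flank of only one. Requiring perfect terminal overlaps would consequently leave many fillable gaps open. Steps 2 and 4 address these errors and take priority.

1. The terminal 1,000 bases of each gap flank will be compared with all contigs by BLASTN on both strands. Provisional thresholds are identity above 95% and an E-value below 1e-10, applied only to the aligned segment.

2. Correctly oriented hits entering the gap will qualify despite unaligned repeat tips. Copy number will be estimated as contig depth divided by single-copy depth. Because no tip-length cutoff is established, alignments will be inspected, with a tip's match to another flank counted as support.

3. Searches will be iterated from added contigs until both sides connect. Repeats may be reused.

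4. Paths will be aligned and discordant repeat tips removed in favour of unique flanking sequence. Consensus building will follow trimming, with overlaps represented once.

5. Where both direct and element-containing joins are possible, the insertion will be tested first, because target-site duplications can produce false direct joins that mapping misses.

6. Added lengths will be compared with gap estimates. Fills one repeat too short will prompt mapping to two copies joined by 50 Ns, where correctly spaced spanning pairs indicate a tandem at some locus. Overlong fills will prompt a search for clipped reads supporting a strain without the insertion.

7. Similar alternatives at partial depth will be reported as separate variants, unassigned to strains pending further data.

8. Pairs will be remapped, and joins below about fivefold depth in deep datasets will be reviewed. Uniquely anchored long-insert pairs will be used to polish repeat interiors.

Unsequenced regions, ribosomal operons and long arrays of short repeats will be referred for PCR.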